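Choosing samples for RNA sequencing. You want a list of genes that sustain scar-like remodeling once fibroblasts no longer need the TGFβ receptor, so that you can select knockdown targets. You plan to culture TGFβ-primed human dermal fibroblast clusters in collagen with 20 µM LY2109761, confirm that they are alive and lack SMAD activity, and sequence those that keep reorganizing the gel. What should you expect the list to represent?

Expect a list confounded by the drug's own action. At 20 µM, LY2109761 induces remodeling in these clusters through MEK–ERK, with or without added TGFβ. They remain viable and SMAD stays silent, so they would pass your selection without demonstrating receptor independence. Your knockdowns could end up chasing a response created by the treatment.

Fix the dose before making libraries. Run threefold dilutions from 20 µM to below 1 µM, add TGFβ 90 minutes after the inhibitor, and score the gels at 72 hours. Include wells with inhibitor alone, particularly at the highest concentration, and keep DMSO matched at 0.2% or less. Examine each dose separately. Expect suppression near 2 µM, its loss at the top of the range, and more remodeling with 20 µM alone than with vehicle.

Remodeling that disappears when you lower the dose should not be labeled persistent activation. Collect your receptor-blocked samples at 2 µM, compare them with vehicle, and pursue the gene search only for remodeling that remains there.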